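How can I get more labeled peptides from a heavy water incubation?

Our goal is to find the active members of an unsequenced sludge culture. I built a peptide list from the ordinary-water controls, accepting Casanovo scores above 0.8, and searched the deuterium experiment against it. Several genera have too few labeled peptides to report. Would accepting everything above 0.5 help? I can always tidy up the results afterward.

Best answer: Go in the other direction. Rebuild the list at above 0.99 and search again, treating entries as intact peptides and holding the false discovery rate at 1%.

Each spectrum gets one winner. A generous list often holds both the real peptide and a misreading of equal mass, and the misreading can win because it was inferred from those very peaks. Decoys rarely expose something so nearly right. Your missing peptides may therefore already be in the list, finishing second. Tidying the output merely deletes the winner and leaves that spectrum unidentified.

For the same reason, you cannot judge a higher threshold by counting which existing hits survive it. That shows every loss and hides the gains, which can be larger.

Try complete searches at, say, 0.95, 0.99 and 0.995, and look at which spectra switch sequence. For each search, count the labeled peptides that are seen in two or more samples and match reference proteins of likely sludge residents. Use the threshold with the highest count. This tuning matters because 0.99 has only been established for fairly simple communities.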